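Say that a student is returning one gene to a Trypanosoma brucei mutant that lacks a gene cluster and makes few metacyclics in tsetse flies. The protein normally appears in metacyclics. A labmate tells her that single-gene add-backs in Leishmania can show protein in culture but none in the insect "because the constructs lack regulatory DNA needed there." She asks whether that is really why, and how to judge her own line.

That explanation is only a possibility. For a protein confined to one stage:

Fraction of cells stained = fraction reaching that stage × fraction of those with detectable protein.

Construct failure would lower the second factor, and stalled development would lower the first. Either can give a blank smear, and culture measures neither factor in the insect.

The Leishmania mismatch is reason to check here. She should stain and stage fly-derived cells beside wild type, the deletion and an intact-cluster add-back. If only the cluster rescues, she should conclude "insufficient alone" when protein is normal, and "unresolved" when it is missing.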